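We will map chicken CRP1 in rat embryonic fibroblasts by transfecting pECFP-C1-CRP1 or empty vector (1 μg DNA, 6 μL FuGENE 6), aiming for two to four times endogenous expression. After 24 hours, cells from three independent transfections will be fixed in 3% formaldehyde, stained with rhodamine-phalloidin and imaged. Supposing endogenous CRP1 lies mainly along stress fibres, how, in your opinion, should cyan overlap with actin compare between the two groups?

If I imagine this giving the wrong map despite a normal-looking empty vector control, my first suspect is the fusion itself. Free ECFP shows where the tag goes alone, but cannot show whether it obstructs CRP1. The tag is about 27 kDa, slightly larger than CRP1, so the concern is reasonable. To change the answer, though, it would have to remove most of the binding to stress fibres. CRP1 has two compact, independently folding LIM domains with flexible glycine-rich regions, and this vector attaches ECFP to the amino terminus through a linker. Small LIM proteins generally tolerate such fusions, and I see no essential terminal targeting signal to be masked. Somewhat weaker binding is possible, but wholesale redirection is unlikely.

My next suspect is expression level, since a two- to fourfold average can conceal much brighter individual cells. In those, excess fusion could fill the cytoplasm or thicken the actin bundles. At the intended level I would expect only some extra diffuse signal, and scoring dim to moderately bright cells should keep the fibres clear.

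Finally, I ask whether the imaging could manufacture overlap. Rhodamine contributes very little to a normal cyan emission window, and any leakage would also draw fibres in the empty vector cells, so that error would be visible. Diffuse ECFP will inevitably share pixels with actin, which means the useful measure is enrichment on fibres relative to the adjacent cytoplasm.

I expect clearly greater overlap with ECFP-CRP1. Its cyan signal should trace the phalloidin-stained stress fibres, possibly in a beaded pattern, with some cytoplasmic, adhesion-site or nuclear signal. Empty vector should give diffuse cyan throughout the cytoplasm and nucleus, without fibre enrichment. Line scans across fibres should show matching cyan and rhodamine peaks for the fusion and an essentially flat cyan profile for the control.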